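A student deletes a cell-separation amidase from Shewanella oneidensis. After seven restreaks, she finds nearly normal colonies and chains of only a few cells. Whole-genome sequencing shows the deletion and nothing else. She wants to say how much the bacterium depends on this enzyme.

**What would a quick verdict of "barely needed" get wrong?**
It could understate the defect. Amidase mutants can lose much of their slow growth and chaining within about five passages.

**Doesn't the clean genome exclude that?**
No. Recovery can occur without any detectable suppressor. The evidence comes from one other species, so she must test hers.

**What should she do?**
She should rebuild independent mutants, measure and freeze them immediately, then passage them and the parent seven times. After comparing early and late stocks together, she should report both, judging severity from the earliest.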